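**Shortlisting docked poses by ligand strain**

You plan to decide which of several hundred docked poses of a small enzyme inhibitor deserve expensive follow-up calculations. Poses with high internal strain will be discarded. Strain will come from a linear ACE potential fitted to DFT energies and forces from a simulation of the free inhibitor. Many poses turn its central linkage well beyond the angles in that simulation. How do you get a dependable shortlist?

Thermal simulations spend most of their time near energy minima, so the training frames say little about strongly twisted shapes. A random test set shares that gap. Your shortlist depends on predictions that the test error never examines.

The usual preparation is to subtract the mean training energy. It gives slightly lower test errors, but along azobenzene's central torsion it makes ACE predict an unphysical energy drop beyond the training range, with every bond intact. A similar drop here would promote badly strained poses.

Isolated-atom references keep the azobenzene curve sensible much further, for reasons that remain open. Their benefit is known for that torsion and ethanol's O–H stretch in single-molecule fits. For your inhibitor, start with them and verify the result.

1. Compute the isolated-atom energy E0(Z) of every element present, with the same electronic structure settings as the training frames.
2. Fix the one-body terms to those values. This is the key choice. The energy target becomes E_total − Σ_Z N_Z E0(Z), with N_Z atoms of element Z.
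3. Turn off any centering of that target, which would erase the reference you just set.
4. Fit energies and forces together with a penalty λ‖Γc‖² on the coefficients c. The diagonal matrix Γ estimates each basis function's pth derivative.
5. Find the λ with the lowest validation force error, then raise it slightly. Accept the somewhat higher error.
6. Run about ten DFT calculations along the linkage torsion, reaching the most twisted pose. If the model departs from their shape, add training data there, refit, and check a fresh scan.
7. Calculate each pose's strain as its predicted energy minus that of the relaxed free inhibitor.

The improvement is qualitative, and the azobenzene energies come out somewhat high, so a tight cutoff could reject good poses. Use the checked model to remove clearly strained poses, and settle the borderline ones and the final ranking with DFT.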